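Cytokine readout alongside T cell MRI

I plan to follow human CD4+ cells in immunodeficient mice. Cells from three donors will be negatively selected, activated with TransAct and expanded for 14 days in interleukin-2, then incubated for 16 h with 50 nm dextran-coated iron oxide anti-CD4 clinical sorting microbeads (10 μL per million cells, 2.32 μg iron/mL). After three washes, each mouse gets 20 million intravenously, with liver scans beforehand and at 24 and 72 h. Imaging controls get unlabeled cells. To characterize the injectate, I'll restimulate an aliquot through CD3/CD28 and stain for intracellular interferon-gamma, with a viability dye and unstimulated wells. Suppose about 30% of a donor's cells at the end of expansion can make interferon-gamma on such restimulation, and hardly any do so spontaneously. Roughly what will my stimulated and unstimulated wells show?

Anti-CD4 microbeads attach to surface CD4, and during an overnight incubation some are taken into endosomes. CD4 helps a T cell recognize antigen by binding MHC class II and bringing the kinase Lck to the receptor, so it is natural to ask whether occupying it changes the response. To matter here, the beads would have to block your restimulation or trigger the cells themselves. Antibodies to CD3 and CD28 give a strong signal without needing CD4 to engage MHC, while CD4 binding alone is not enough to induce interferon-gamma. A few micrograms of dextran-coated iron per mL is also a mild exposure, and free beads are washed away. Any shift should be small.

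Expect roughly 30% of live cells to be interferon-gamma positive in that donor's stimulated wells, assuming the usual secretion block with brefeldin A or monensin. Unstimulated wells should sit near background, around 1% or less. The other two donors should each respond at about their own prelabeling frequency.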